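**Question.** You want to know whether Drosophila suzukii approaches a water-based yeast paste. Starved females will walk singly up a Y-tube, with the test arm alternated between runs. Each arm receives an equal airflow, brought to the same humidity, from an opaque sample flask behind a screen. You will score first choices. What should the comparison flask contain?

**Model answer.** A preference for one side is the obvious concern, but alternating the arms balances it out.

Less obviously, a paste differs from a liquid in form as well as composition. When a control lacks the test material's physical presence, responses to that presence get attributed to the ingredients. On leaves, these flies visit even plain agar far more than water, so droplet baits must be paired with agar, and agar tested against water.

That problem requires some cue from the mere object to reach the fly. Here the sample cannot be seen or touched, and moisture is equalised. Only its odour distinguishes the arms, and odour is the property under test. Put an equal volume of water in the comparison flask, and test first choices against an even split.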